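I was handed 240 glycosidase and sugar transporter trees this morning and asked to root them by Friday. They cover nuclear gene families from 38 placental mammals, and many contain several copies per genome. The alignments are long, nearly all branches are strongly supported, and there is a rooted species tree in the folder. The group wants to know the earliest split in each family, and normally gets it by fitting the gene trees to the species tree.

Is there any reason to change their routine? Reconciliation rooting gets into trouble when genes move between lineages. For bacteria I would raise loss/duplication/transfer costs from 1/2/3 to 1/2/5, and prefer minimal ancestor deviation if transfers were plentiful or the trees shaky. But these are mammalian nuclear genes, so horizontal transfer is negligible and there is no transfer cost to tune. The topologies look sound too. I will run ordinary duplication-loss reconciliation, score each branch as a candidate root, take the cheapest, and report any ties.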